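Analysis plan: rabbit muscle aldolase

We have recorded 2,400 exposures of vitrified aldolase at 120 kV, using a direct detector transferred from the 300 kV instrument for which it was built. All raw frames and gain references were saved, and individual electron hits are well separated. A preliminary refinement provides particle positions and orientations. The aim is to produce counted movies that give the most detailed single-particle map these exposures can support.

Gain-corrected frames will be thresholded, and connected pixels will be grouped into events. Events below five pixels will be placed at their sub-pixel centroids. Every larger event will contribute one count, divided equally among its pixels.

Centroids are unsuitable for large events because weak outlying charge, probably from backscattering, displaces them from the entry point. The brightest pixel is a clearly better position at this voltage, but even spreading is preferred because it suppresses the high-frequency noise of poorly located electrons.

Support for this rule is limited to one detector model. We will therefore reconstruct each event size with equal counts and identical particles and alignments, setting the cutoff where the half-map Fourier shell correlation (FSC) worsens sharply. We will also compare all three treatments of large events.

Using all events and fixed alignments, we will calculate SNR = 2FSC/(1 − FSC) and plot its ratio to that of plain centroid counting. Any gain should lie mainly at high frequencies, with little change in nominal resolution. Final processing will restart at motion correction, since better images also align better.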